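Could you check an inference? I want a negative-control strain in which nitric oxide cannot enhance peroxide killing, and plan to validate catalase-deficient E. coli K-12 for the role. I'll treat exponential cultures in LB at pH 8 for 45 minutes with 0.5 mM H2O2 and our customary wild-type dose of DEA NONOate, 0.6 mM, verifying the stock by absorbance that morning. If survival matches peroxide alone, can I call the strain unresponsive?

Most people would blame a blank result on decomposed donor, but your absorbance check covers that. The weaker link is reading a zero at one concentration, selected in cells that still had the principal target. Where an agent pushes an outcome in both directions, no change can mean either that nothing is happening or that the two pushes are equal.

Your conditions favour the second meaning. Nitric oxide shuts down respiration at about 0.03 mM donor, encouraging the iron reduction that makes peroxide damaging. Going up to 0.6 mM adds killing in wild type by inhibiting catalase, but your strain has none to inhibit. What it gets from the excess is protection, perhaps because nitric oxide binds iron, although that explanation is unproven. Equal survival would therefore show only that this mixture has no net effect. Your supposed negative control could respond as soon as someone delivered less nitric oxide.

Test 0.06 mM donor with 0.5 mM H2O2 before giving the strain that label. Extend this to 0, 0.06, 0.15 and 0.6 mM donor at each of 0, 0.25, 0.5 and 0.75 mM H2O2. For every combination, divide the surviving fraction by the product of the two single-agent fractions, and treat a ratio reproducibly below one as sensitization. I expect you to find it at 0.06–0.15 mM donor, in which case you cannot use this strain as a general negative control.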